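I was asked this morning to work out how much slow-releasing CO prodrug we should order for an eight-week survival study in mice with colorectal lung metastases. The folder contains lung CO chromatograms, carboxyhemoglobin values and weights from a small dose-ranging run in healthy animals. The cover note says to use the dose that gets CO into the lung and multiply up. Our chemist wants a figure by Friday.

The quantity is mice × body weight × dose × injections, plus losses. Dose and schedule are the unknowns, and I can't get them from these chromatograms. They include the lung's own CO, around 8–9 pmol/mg with a scatter of 1–2. A useful dose could vanish in that. By 16×(SD/difference)², I would need 36 mice per group to see 1 pmol/mg at an SD of 1.5. If I insist on a visible rise, I might order several times too much and overdose the survival cohort.

So Friday's figure should cover a pilot, including a batch of CO-depleted product. Without that control I couldn't attribute any benefit to CO.

First I'll review the healthy animals' weights and carboxyhemoglobin for tolerability. Low carboxyhemoglobin won't disqualify anything.

Next I'll run three weeks in our tumor model, starting with six mice per group and a depleted match for every regimen. I'll try 5 mg/kg three times weekly alongside 15 mg/kg once weekly. Splitting may be better, but the evidence is slight, so those arms must run together. Doses below 5 are unexplored, so I'll add 2.5 mg/kg three times weekly.

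I'll image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment through generalized estimating equations, with each mouse a cluster. I'm recording the rule today: we take the lowest tolerated dose whose 95% interval for d is below zero and whose slowing would justify a survival study. We'll agree on that size before dosing.

Histology should then confirm the imaging. I'll stain for nuclear SP1 too, although it isn't validated for picking doses. Lung CO stays descriptive unless it turns out to follow response here.

Only then can I size the main order. If 5 mg/kg three times weekly wins, twenty 25 g mice need 20 × 0.025 × 5 × 24 = 60 mg before losses, plus matching depleted product for their controls.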